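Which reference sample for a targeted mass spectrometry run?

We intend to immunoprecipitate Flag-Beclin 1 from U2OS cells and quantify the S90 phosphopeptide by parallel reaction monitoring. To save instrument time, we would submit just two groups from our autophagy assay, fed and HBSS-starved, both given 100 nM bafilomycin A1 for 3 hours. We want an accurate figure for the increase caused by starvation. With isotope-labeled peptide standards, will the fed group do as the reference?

It won't, because the trouble arises in the cells before anything reaches the instrument. Bafilomycin at that dose and duration induces S90 phosphorylation of Flag-Beclin 1 in fed U2OS cells. Your standards will help you measure that phosphate accurately, but they can't tell you which treatment put it there. With an elevated reference, the starvation increase can come out too small.

Grow fed and starved cultures both with and without the inhibitor. Save some input lysate from all four for an LC3 blot, and assess flux from the treated and untreated pair in each medium.

If you can afford only two groups on the instrument, make them the two without inhibitor. Normalize the S90 phosphopeptide to total Beclin 1, measured from unmodified peptides elsewhere in the protein, and compare starved with fed. A third group of fed, drug-treated cells would show the size of the drug's contribution.

Shortening the exposure is not a proven escape, so keep your flux protocol and submit the vehicle-treated fed and starved samples for the starvation figure.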